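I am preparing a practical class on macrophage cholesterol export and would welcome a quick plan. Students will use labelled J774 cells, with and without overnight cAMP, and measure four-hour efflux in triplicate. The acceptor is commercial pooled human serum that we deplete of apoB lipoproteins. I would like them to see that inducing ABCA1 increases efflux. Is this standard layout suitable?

Keep your layout. This demonstration would be unreliable with mouse serum, where induction may add only about one percentage point and pipetting scatter can hide it. Your pool is human, so ABCA1 should make a substantial contribution. Have students calculate the percentage of total label released into the medium, correct each condition with its own serum-free blank, and compare the means with and without cAMP. They can interpret the increase as an estimate of ABCA1-mediated export. Your normal rehearsal before the class should be enough preparation.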